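A hurried observer takes pale patches in a stained fish retina for regions with few nerve cells. Yet the eye's jelly can cling where cells are most crowded and weaken their staining, which probably makes a continuous dense band look broken.

An analyst can similarly underrate a protein sample. When aggregated on beads, it reveals fewer proteins after overnight digestion at room temperature than after rapid digestion with a heat-stable enzyme, possibly because cool aggregates resist entry. In each case, what seems scarce may merely be sheltered.

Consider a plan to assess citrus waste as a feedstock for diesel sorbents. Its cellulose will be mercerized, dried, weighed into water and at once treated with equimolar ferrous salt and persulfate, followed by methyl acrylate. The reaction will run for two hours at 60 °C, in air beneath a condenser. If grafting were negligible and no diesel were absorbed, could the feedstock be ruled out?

This test also assumes that an outside agent reaches an embedded target. The grafting sites answer to the covered cells and buried proteins, and their covering is probably cellulose that closed up on drying. The error runs downward, so a useful feedstock could be discarded.

No such verdict is justified until the fiber has been reswollen, which can raise grafting from a few percent to over 80%. Nor would failure implicate air or iron, since nitrogen offers no advantage here and the equimolar ratio works. There is no coating to peel away, and the reaction's heat does not suffice. Stir 0.5 g in 100 mL of water for 24 hours at room temperature, graft in that water, and judge the acetone-extracted product.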